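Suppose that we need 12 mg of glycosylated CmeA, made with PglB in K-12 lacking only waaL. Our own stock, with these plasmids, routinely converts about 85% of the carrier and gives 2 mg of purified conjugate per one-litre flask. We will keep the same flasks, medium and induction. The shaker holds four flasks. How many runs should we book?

Aeration is the usual worry in scaling up, but the vessels and their contents are unchanged.

A subtler concern is reliance on a standard host, whose forgotten genes can shape a result. Bacillus WB800, for instance, carries old vector DNA that can make untransformed cells pass a plasmid PCR. K-12 likewise retains O-antigen genes, and with PglL and Klebsiella O2 glycan these can hold conversion near 10% until wbbH through wbbL are removed.

That deletion is worth trying when conversion in the actual host is low. Here it is 85%, and the yield figure comes from the very system to be used. Keep the strain and book two runs. Six flasks should meet the target, and eight should give about 16 mg.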